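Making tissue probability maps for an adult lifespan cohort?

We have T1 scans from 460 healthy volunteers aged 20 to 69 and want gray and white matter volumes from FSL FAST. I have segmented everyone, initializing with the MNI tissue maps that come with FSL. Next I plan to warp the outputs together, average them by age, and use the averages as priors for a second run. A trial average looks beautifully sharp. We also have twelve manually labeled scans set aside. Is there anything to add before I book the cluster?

Redo the first pass with no priors. MNI priors can bias FAST even when they only initialize it, apparently toward too much white matter and too little gray. Your segmentations will share that tendency, and averaging preserves shared errors however sharp the map looks.

1. Sort the scans into age bands. Five-year and ten-year bands work similarly, so use decades if some ages are sparse.
2. Run FAST on each bias-corrected, extracted brain in native space, omitting `-a`, `-A` and `-P`. Keep the partial volume maps and inspect them for recurring mistakes, such as lesions called gray matter.
3. Within each band, scale the scans to a common gray matter intensity, align them rigidly to MNI so that size is preserved, and average. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square difference between successive templates levels off.
4. Apply each person's final transform to their partial volume maps and average each tissue separately. These are your priors.
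5. Register the matching priors to each person and resegment, giving the maps with `-A` and the transform with `-a`. Add `-P` so they also act in the final classification. With initialization alone, age matching may gain you nothing.

Keep your twelve labeled scans out of the templates. On those, calculate Dice overlap, 2|A∩B|/(|A|+|B|), between automatic mask A and manual mask B, along with signed volume differences. Score gray and white matter separately, using the prior-free run and your existing run as baselines.

Expect better gray matter than with no priors, though not necessarily better white matter, and measure the size of the gain yourself. Direct evidence is limited and comes mostly from younger adults, so look closely at your oldest volunteers.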